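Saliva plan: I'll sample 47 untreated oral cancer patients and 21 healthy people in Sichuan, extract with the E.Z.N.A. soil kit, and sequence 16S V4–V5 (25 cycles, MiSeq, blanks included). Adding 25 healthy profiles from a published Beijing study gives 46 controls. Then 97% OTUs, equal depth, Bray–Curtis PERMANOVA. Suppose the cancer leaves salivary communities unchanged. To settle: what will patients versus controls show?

Expected result: patients and controls will very probably differ significantly by PERMANOVA, even though the cancer has no effect. On an ordination, the 47 patients and 21 local controls should overlap, with the 25 Beijing profiles displaced from both.

Reasons: would the outside source really be enough to do this? It would matter little if it contributed only a few samples, or contributed equally to both groups. Here it supplies 25 of 46 controls, about 54%, and no patients. The control centroid will therefore move roughly halfway towards the Beijing profiles, and with 93 samples, a difference explaining only a few percent of the variation can reach significance.

A source difference of that size is likely. Diet and recruitment differ between the sites, and collection, storage, extraction and PCR probably do too. Lysis method changes the recovery of tough Gram-positive organisms such as Streptococcus and Actinomyces, and primers favour different taxa. Bray–Curtis responds directly to these shifts in abundant groups. The mixed controls may also be more dispersed, which can contribute to the PERMANOVA result.

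The planned safeguards do not remove this. Equal depth corrects library size, 97% clustering merges similar sequences, and my blanks reveal contamination only in my own workflow.

Change of plan: make the primary comparison 47 patients against the 21 Sichuan controls, collected alike and randomised across extraction and sequencing batches. If more power is needed, recruit more local controls of similar age, smoking, drinking and dental status. Keep the Beijing data as a separate comparison with the local healthy group, to show the size of the source effect. Fitting source before disease is possible, but the information about cancer would still come from the Sichuan samples.

If the cancer changes nothing and the local groups are otherwise comparable, that comparison should show no separation beyond chance.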